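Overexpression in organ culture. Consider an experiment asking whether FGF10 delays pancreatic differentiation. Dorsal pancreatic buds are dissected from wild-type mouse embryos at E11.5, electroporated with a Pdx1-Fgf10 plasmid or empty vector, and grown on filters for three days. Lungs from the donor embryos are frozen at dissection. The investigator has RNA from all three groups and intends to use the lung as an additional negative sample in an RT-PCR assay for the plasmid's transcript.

A negative tissue must have no plausible means of making the transcript. Lung fails that requirement in embryos carrying Pdx1-Fgf10 throughout the body. There, FGF10 appears to preserve early lung cells that briefly use the promoter, so expression can persist and each lobe needs its own examination.

In this experiment, the donors were wild type and the plasmid was delivered to isolated pancreatic buds. No lung cell received it. The lung is therefore a valid negative, and there is no reason to survey its lobes separately.

Proceed in the ordinary way. Treat the RNA with DNase and amplify with primers that distinguish the plasmid's transcript from native Fgf10, which lung normally makes. Include reactions without reverse transcriptase to detect leftover plasmid, and amplify a housekeeping transcript to show that each sample is usable. A band from lung would indicate contamination or poor primer specificity. To answer the biological question, compare differentiation markers between Fgf10 and empty-vector buds cultured side by side.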